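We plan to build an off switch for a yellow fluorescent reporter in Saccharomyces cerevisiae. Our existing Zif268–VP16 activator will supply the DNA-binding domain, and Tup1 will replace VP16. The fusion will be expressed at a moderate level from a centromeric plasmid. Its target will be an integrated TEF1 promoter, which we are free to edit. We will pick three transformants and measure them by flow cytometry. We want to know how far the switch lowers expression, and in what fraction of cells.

Change the DNA-binding domain to TetR before cloning. Although Zif268 is tolerated in a VP16 activator, its fusion to Tup1 can cripple growth even at moderate expression, leaving transformants too small to pick after more than a week. The fusion probably binds unintended genomic sites and shuts down genes needed for growth. TetR–Tup1 allows normal colony growth and gives us cells to measure.

1. Place TetR–Tup1 on the centromeric plasmid. Drive it from the HAC1 promoter, which is about tenfold weaker than TEF1 and is one workable choice.

2. Insert four tet operators into the reporter's TEF1 promoter and integrate the reporter.

3. Transform this strain with the repressor plasmid and, in parallel, with empty vector. Compare colony sizes at three days, then pick three colonies from each plate.

4. Grow each isolate under plasmid selection, with and without 50 µM tetracycline. Include yeast without a reporter to measure autofluorescence.

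5. Record single-cell fluorescence at the same instrument settings for every culture. Subtract autofluorescence, then divide the empty-vector signal by the repressor signal, both without tetracycline. This compares the same modified promoter in each case, so any effect of inserting the operators is not counted as repression. Expect a ratio above 100.

6. Plot the full distributions and report the fraction of cells brighter than the main repressed peak, since an average hides them. Expect a little under a tenth. These cells may have lost the plasmid or may express less repressor.

7. Check that tetracycline restores fluorescence throughout the population.

We will build TetR–Tup1 and accept the switch if its colonies grow normally, roughly nine cells in ten are strongly repressed, and tetracycline turns the population back on.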